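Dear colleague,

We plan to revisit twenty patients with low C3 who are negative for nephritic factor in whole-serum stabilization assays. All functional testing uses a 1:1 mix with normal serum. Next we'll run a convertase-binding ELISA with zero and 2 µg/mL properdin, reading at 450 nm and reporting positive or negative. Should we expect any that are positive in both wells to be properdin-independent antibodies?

Dear colleague,

Low C3 might seem to explain the functional negatives, but your normal serum replenishes it.

Look instead at the use of one low dose and a binary report. Binding can be badly weakened without crossing a cutoff, so partial inhibition gets recorded as none.

Your wells hold less properdin than blood does, and an antibody inhibited by properdin will often be positive in both. Since independent antibodies should have shown activity in whole serum, I would suspect the inhibited type in your double positives. Your report would hide that group.

Don't infer independence from the surviving signal. Repeat the functional time course with and without a properdin inhibitor, scoring the blocked condition later, at around 50 and 60 minutes, once controls reach background. Stabilization only under blockade identifies an inhibited antibody. Back this up by titrating properdin in the ELISA from zero through 0.5–4 µg/mL and beyond, comparing IC50 values with functionally typed references.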